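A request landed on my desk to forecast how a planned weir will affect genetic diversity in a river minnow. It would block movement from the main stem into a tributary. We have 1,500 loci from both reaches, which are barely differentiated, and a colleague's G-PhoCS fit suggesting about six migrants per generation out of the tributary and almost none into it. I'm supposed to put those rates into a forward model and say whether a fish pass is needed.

Most people would plug in both rates and conclude that the weir blocks almost nothing. But that conclusion rests on the small estimate, and when either direction exceeds roughly one migrant per generation, both are suspect. Another chain might put the heavy flow upstream. Nearly panmictic fish probably carry too little directional signal, and sampling from one narrow posterior would miss that uncertainty.

Before forecasting, I'll get at least three differently seeded fits and compute Nm = M × θ / 4 in each, with M the mutation-scaled migration rate and θ belonging to the receiving reach. I won't average conflicting answers. Then I'll generate sequences matching our sizes, split time and samples, under one-way and symmetric flow at Nm of 0.01, 0.1, 1, 2 and 10. Repeated fits with our settings will show whether direction is recoverable.

Unless both checks pass, my input is simply high gene flow, consistent with the weak differentiation. I'll show every fit and forecast upstream-biased, downstream-biased and balanced scenarios at several magnitudes. This one run cannot justify omitting the fish pass.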